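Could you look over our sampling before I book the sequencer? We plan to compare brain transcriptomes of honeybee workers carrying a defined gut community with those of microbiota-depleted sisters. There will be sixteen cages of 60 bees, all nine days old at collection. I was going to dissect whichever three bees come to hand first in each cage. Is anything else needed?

Yes, because your sisters won't all be physiologically alike. Dark-reared caged workers are already nurse-like or forager-like at eight days, and that divide involves approximately ten times as many brain genes as microbiota treatment. Unequal representation could obscure your effect or pass for it.

Take a random sample, with spares, from all sixteen cages. Keep the brains at −80°C while you match carcass hydrocarbons against nurses and foragers from your hives. Should both states appear, try picking brains to even them out between treatments. Whether that helps is unsettled, so book a small run first.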